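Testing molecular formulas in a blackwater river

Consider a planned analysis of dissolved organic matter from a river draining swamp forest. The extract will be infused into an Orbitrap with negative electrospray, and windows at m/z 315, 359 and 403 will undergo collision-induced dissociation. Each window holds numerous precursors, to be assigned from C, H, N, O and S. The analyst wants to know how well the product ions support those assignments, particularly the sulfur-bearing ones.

Fragments can test a formula only if they are allowed to disagree with it. Some precursors in such samples, especially CHOS, match losses containing P, Cl or F, which conventional formula filtering discards. The evidence is limited, and unresolved ions, incorrect assignment and chance are all candidate explanations.

Broad matching must therefore come first. Recalibrate on CO₂ and H₂O losses, preserving unassigned peaks. Subtract every product m/z from every precursor m/z in its window, and search thousands of negative-ion reference losses, including those three elements, at ±0.0002 Da. Examine abundant, well-fragmented precursors first. Most matches should agree, and a low share of sulfur losses alone does not refute a CHOS formula. Verify that barely fragmented precursors yield few matches.

For persistent conflicts, try reassignment with the extra elements and higher resolution, seeking ³⁷Cl resolved from ³⁴S if chlorine is implicated.

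Retain consistent formulas without asserting purity, and regard sparse matches as inconclusive. Designate repeatedly contradicted formulas as uncertain, and report an additional element only after independent confirmation.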